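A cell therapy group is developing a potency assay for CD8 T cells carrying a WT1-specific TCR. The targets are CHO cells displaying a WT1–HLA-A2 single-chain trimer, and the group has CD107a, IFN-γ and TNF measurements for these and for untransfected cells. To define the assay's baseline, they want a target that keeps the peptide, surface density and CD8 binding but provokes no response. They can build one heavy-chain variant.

**Question 1. Which variant should they build?**

They should change valine 152 of the mature heavy chain to glutamate in the WT1 trimer. V152E can eliminate responses from unrelated TCRs while leaving expression and CD8 function intact.

**Question 2. K66A disrupts many A2-restricted TCRs. Why is it a weaker choice?**

Its effect depends on the peptide and receptor, and T cells can respond to whatever recognition remains, which would inflate the baseline. It can also lower surface expression even with a covalently attached peptide, so the targets would no longer be matched.

**Question 3. What must they show before adopting the variant?**

After about three hours of coculture, all three readouts must be at the untransfected background. That must also hold in stable clones with high HLA-A2 levels matched to wild type. To demonstrate CD8 function, a nonstimulatory trimer bearing V152E should enhance the response to a little agonist on the same cell. These checks matter because the evidence covers only two specificities, and this TCR may behave differently.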